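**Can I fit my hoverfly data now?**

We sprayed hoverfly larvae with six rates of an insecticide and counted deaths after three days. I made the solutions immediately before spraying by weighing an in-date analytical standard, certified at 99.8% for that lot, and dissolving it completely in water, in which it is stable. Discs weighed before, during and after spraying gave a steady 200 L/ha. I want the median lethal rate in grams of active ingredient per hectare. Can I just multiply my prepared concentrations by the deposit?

**Best answer**

Your starting material is a certified analytical standard, so you already know how much active ingredient you weighed. You can go ahead.

The calculation becomes unreliable when someone starts with a commercial formulation and treats its label strength as a measurement. The actual content may be appreciably higher or lower, which moves every rate by the same proportion without showing up in the weighing or calibration. They would need to assay the pack and spray solutions. Your lot's purity has been established, and fresh, fully dissolved solutions of a stable compound give no particular reason to suspect settling or breakdown.

Calculate concentration (g/L) as mass weighed (g) × 0.998 ÷ volume (L), allowing for any dilutions. Multiply by 200 L/ha, so that 0.10 g/L, for example, gives 20 g/ha. Fit your usual mortality model against log rate, accounting for control deaths, and report the median lethal rate with its confidence interval. In your methods, state that concentrations were calculated from mass and certified purity and that deposits were measured.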